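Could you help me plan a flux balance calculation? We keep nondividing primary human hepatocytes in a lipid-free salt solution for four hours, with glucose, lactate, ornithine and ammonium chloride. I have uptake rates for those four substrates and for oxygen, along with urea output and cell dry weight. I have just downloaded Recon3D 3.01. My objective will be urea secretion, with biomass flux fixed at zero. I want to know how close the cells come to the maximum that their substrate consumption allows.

Make your measured uptakes the model's only sources of carbon and nitrogen, because any other supply could inflate the urea ceiling. You can use the network as distributed.

Recon3D 3.01 does need repair when it must grow without lipids and with sinks closed. It cannot make the generic acyl groups Rtotal, Rtotal2 and Rtotal3 for biomass phospholipids until real acyl-CoAs are pooled into them. Your biomass flux is zero, however, and urea synthesis uses none of those groups, so the ordinary procedure applies.

1. Convert all rates to mmol per gram dry weight per hour.
2. Close sinks, demands and all uptake, keeping the default secretion bounds. Confirm that every biomass reaction, including the maintenance variants, is fixed at zero.
3. Set the lower exchange bound for each of the four substrates and oxygen to the negative of its measured uptake rate. Allow water and the inorganic ions in your solution.
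4. In a copy with all uptake closed, maximise a temporary ATP hydrolysis reaction and then urea secretion. Both should be zero. Trace any positive flux before continuing.
5. In the working model, maximise urea secretion and divide your measured output by that maximum.
6. Inspect the nitrogen balance. Each urea molecule contains two nitrogen atoms, and ornithine can contribute nitrogen as well as ammonium.
7. Repeat at the upper and lower ends of your measurement uncertainty, and relax each uptake limit in turn to see which sets the ceiling.

A ratio near one means that the cells make about as much urea as their consumption permits. A lower ratio suggests that nitrogen is retained or leaves in other products. A ratio clearly above one points to measurement error or an omitted source, such as breakdown of cell protein. The ceiling is stoichiometric, so it does not measure enzyme capacity.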